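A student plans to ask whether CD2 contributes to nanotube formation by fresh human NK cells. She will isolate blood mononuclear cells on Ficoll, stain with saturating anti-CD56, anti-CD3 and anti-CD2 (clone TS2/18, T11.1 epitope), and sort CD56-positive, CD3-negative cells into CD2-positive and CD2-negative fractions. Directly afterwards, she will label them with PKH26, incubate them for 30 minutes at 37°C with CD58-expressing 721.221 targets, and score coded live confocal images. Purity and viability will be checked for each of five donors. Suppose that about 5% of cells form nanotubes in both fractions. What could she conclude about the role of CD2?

The important detail is the antibody clone. TS2/18 recognises the T11.1 region on the face of CD2 that binds CD58, and it blocks that interaction. The CD2-positive cells therefore leave the sorter with the receptor under study covered by an inhibitor.

This would matter little if the antibody were gone before the cells met their targets. However, it was used at saturation, bivalent IgG generally dissociates slowly, and there is no recovery period. The washes during PKH26 labelling will remove free antibody but cannot be relied on to strip bound antibody. Much of the CD2 should remain occupied throughout the 30 minutes, and any that is internalised is also unavailable. Nor does the effect cancel between fractions, since only the positive cells have CD2 function to lose.

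She is thus comparing cells whose CD2 is largely blocked with cells that lack it. About 5% in both is what she could see if CD2 were irrelevant, but also if it normally raised nanotube formation well above that baseline. Purity checks, coded images and five donors cannot separate these explanations.

She can conclude that some NK cells form nanotubes without detectable CD2. She cannot conclude that CD2 makes no contribution.

To answer her question, she should isolate untouched NK cells by negative selection and compare TS2/18, preferably as Fab fragments to avoid engaging CD16, with a matched control reagent. Blocking or deleting CD58 on the targets would provide a complementary test. This also avoids comparing natural subsets that differ in more than CD2. If she wants to keep the sort, she should use a clone verified neither to block nor to activate. Fewer nanotubes after blockade would support a role for CD2, while no change despite confirmed blockade would argue against one in this assay.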